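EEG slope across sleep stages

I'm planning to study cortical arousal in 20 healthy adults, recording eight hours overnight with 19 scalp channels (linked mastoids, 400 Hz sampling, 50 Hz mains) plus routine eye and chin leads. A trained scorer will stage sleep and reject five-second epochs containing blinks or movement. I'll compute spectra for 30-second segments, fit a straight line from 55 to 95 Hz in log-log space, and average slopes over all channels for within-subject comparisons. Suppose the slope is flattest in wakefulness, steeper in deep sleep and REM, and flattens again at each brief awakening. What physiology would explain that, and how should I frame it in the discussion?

Your 55 to 95 Hz signal starts in both cortex and muscle. Cortical power is tiny by the time it reaches the scalp, while jaw, forehead and neck muscles produce broad, relatively flat power that often exceeds it. Rejecting blinks and movement leaves tonic activity behind, mastoid references can spread it to every channel, and averaging retains it.

Little is needed to move the fit. Adding flat power equal to the cortical power at 95 Hz turns a slope of −3 into roughly −2. Muscle tone is highest awake, falls in sleep, is lowest in REM and returns at awakenings, reproducing your pattern. As it fades, amplifier noise may also limit the sleep slopes, although that alone would not explain steepening.

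The likeliest explanation is therefore changing cranial muscle tone, and I would describe the slope as a marker of sleep and waking that is probably largely muscular, without inferring cortical arousal or excitation–inhibition balance. Check whether it follows chin EMG power within stages, is strongest at temporal and frontal sites, and shrinks with central bipolar or Laplacian derivations. A cortical contribution would need to survive those checks, bearing in mind that the chin samples only some of the relevant muscles.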